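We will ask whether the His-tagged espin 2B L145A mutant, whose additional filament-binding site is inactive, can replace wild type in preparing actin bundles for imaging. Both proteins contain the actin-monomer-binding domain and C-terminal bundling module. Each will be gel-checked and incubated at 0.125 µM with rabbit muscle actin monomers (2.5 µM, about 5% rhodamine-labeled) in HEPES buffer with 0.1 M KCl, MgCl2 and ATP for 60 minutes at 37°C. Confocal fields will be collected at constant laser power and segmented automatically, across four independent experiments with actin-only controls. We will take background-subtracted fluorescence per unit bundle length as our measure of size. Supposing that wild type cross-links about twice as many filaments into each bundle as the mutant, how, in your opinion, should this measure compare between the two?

Let's start with what the number counts. Each filament carries about 5% labeled subunits, so a given length of filament gives the same average fluorescence in either sample. Fluorescence per unit bundle length then tracks the number of filaments in the cross-section, even when the bundle is too thin to resolve. At this labeling level, the dyes are mostly too far apart for packing to cause much quenching.

Because we start from monomers, we should ask whether the mutation changes how much actin polymerizes. Both proteins have the monomer-binding domain, and at 0.125 µM against 2.5 µM actin, one-to-one sequestration could withhold only 5% in either sample. The extra filament-binding site might alter nucleation, but we are more than tenfold above the critical concentration, and an hour at 37°C in KCl and magnesium should bring both reactions close to the same plateau. To mimic or hide a twofold difference, we would need something like a twofold difference in polymer, and a few percent is more plausible. Filament lengths might differ somewhat, but we are dividing by bundle length and have already supposed the difference in filament number.

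We could also lose some contrast in imaging. If the detector clipped the brightest wild-type bundles, or segmentation missed the faintest mutant ones, the ratio would shrink. A twofold range fits comfortably within the detector's range at fixed, unsaturated settings, and multifilament bundles should stand well above the actin-only background, so we expect little distortion.

So we should see about twice the fluorescence per unit length with wild type, putting L145A at roughly half the wild-type value. That would reflect a real difference in filaments per bundle. The mutant will still give bundles we can image, but they will be thinner, so it isn't an equivalent replacement where bundle size matters.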